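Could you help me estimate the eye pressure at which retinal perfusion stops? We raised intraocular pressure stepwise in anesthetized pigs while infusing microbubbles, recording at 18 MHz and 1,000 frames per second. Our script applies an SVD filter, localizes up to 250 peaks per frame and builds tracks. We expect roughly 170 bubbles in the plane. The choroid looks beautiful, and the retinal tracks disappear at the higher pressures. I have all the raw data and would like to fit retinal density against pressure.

Each frame in such a recording combines strong echoes from the crowded choroid, weak echoes from retinal bubbles, leftover tissue signal and noise. Your script keeps the brightest 250 peaks, whatever their source. Spurious peaks can probably displace retinal ones, so the layer may vanish while still perfused, even though 250 exceeds your bubble estimate. Your fit would then put the stopping pressure too low.

Start by checking whether frames reach 250. If they do, rerun every pressure step with that cap removed and everything else fixed. Look for connected retinal vessels standing out from the vitreous background. Their return would mean that the disappearance came from processing. Support for this effect is only qualitative, which makes your own rerun the deciding test.

Do not fit those maps, because uncapping admits false positions too. Build the measurement maps as follows.

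1. Align the frames by phase correlation.
2. Run SVD on about 800 frames at a time, cutting at the first inflection of the singular value curve.
3. Add a temporal high-pass filter only if tissue remains. It suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency). A 50 Hz cutoff gives about 2.1 mm/s with your probe. Raised pressure slows flow, so you may need a lower cutoff.
4. Measure the standard deviation of intensity in a representative patch of vitreous and subtract it from all intensities.
5. Split positive and negative temporal frequencies, and process the two flow directions separately.
6. Localize with a Gaussian point spread function and no routinely reached cap. Start with a 3 × 3 pixel kernel and compare sizes.
7. Link by optimal assignment, retaining tracks of at least 10 consecutive frames.

Fit your curve when the vitreous is almost clear, the layers are separate and the unforced counts are plausible. Wherever the retina stays blank, call it not reconstructed until you have examined filter losses, plane position and sensitivity.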